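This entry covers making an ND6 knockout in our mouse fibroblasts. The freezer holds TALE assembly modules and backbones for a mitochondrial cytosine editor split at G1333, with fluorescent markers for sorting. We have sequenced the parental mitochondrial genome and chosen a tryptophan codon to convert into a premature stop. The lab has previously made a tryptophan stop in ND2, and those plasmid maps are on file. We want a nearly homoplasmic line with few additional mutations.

A hasty copy of the ND2 layout could edit poorly and suggest that the ND6 site is unusable. The placement of the deaminase halves influences which strand is edited, and ND6 runs opposite to the other mitochondrial protein genes.

1. Mark the target strand, because it determines the layout. Tryptophan stops require editing the noncoding strand, which for ND6 is the light strand. Check that the cytosine follows a thymine.

2. Design two TALEs per side to give yourself alternatives. Keep spacers at 14–20 base pairs, centre the target, and avoid other editable cytosines to limit bystander changes.

3. Put G1333-C on the heavy-strand TALE and G1333-N on the light-strand TALE. This is the critical step, because editing favours the strand opposite the one recognized by the G1333-C monomer. Order each fusion as mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

4. Transfect this arrangement and its reciprocal separately, and sequence sorted cells after a week. Support for the rule comes from one mouse line and is thinnest for light-strand targets.

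5. Compare all four TALE pairings in the better orientation. Sequence the entire mitochondrial genome and penalize off-target sites above 5% heteroplasmy, since these could cause phenotypes of their own.

6. Divide the mean cytosine-to-thymine frequency at non-target positions by the untreated value. This reveals scattered damage, which tends to be greater with more active pairs.

7. If the ratio is high, reduce expression. Insert a hammerhead ribozyme between the stop codon and polyadenylation signal, link the monomers with T2A, or combine the two to reach about background. Cloning both halves together may require bacterial expression of DddIA to inhibit the deaminase.

8. Remeasure target editing, because lower expression can reduce it. A good pair converts roughly half the genomes in one round, so plan on about four rounds, or more if activity has dropped.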